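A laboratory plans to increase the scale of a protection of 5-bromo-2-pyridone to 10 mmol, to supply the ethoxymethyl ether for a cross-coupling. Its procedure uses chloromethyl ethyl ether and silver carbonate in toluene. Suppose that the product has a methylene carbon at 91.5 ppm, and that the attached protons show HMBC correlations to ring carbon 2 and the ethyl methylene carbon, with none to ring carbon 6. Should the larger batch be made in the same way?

It should. A silver salt in a non-polar solvent is the usual way to alkylate a 2-pyridone on oxygen, and the spectra show that it does so here.

The rule does have an exception with this reagent. Silver carbonate in benzene converts 4-formyl-3,6-dimethoxy-2-pyridone solely into its N-ethoxymethyl isomer, whose quinoline-linked derivative fails in LDA-mediated addition to a ketone. That substrate is protected with diisopropylethylamine in DMF instead. The preference is established only for that aldehyde and its derivatives, however, and it cannot outweigh a direct assignment of another compound.

The deciding fact is the carbon at 91.5 ppm. A methylene flanked by two oxygens appears near 91 ppm in these ethers, while one between nitrogen and oxygen is expected at about 71–78 ppm. The HMBC pattern agrees. Protons on an N-bound methylene would be three bonds from both carbon 2 and carbon 6, whereas those on an O-bound methylene are three bonds from only one ring carbon, carbon 2.

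The larger preparation is therefore routine.

1. Scale every quantity to 10 mmol of pyridone, preserving the existing equivalents and concentration.
2. Suspend the pyridone and silver carbonate in dry toluene, shielded from light, and stir strongly enough to keep the solid moving.
3. Add the chloromethyl ethyl ether slowly while watching the internal temperature. Use a fume hood and the precautions appropriate to a volatile carcinogen.
4. Hold the mixture at the procedure's usual temperature until TLC shows completion.
5. Filter off the silver salts in the hood, quench the remaining reagent with aqueous bicarbonate, and isolate and purify the product as usual.
6. Match its NMR spectrum to the assigned one.

Keep the silver carbonate procedure and send the O-ether on to the cross-coupling.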